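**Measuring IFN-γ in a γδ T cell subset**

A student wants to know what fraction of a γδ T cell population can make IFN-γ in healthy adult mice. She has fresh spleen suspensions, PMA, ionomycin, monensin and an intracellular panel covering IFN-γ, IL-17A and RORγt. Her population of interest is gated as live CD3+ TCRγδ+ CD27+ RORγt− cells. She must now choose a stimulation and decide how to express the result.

The stimulus should suit the cells in the gate. RORγt+ γδ T cells from mouse small intestinal lamina propria make almost no IFN-γ with PMA and ionomycin alone, even when they are capable of it. They need 3 hours of IL-23 priming first. IL-12 reveals fewer of them, mainly because it elicits fewer cells making both IL-17A and IFN-γ.

This student's cells, however, are splenic, CD27+ and RORγt−. That subset readily makes IFN-γ on direct stimulation, so the standard assay is appropriate and no priming is needed.

She should incubate the cells in complete medium at 37°C for about 4 hours with 50 ng/mL PMA, 750 ng/mL ionomycin and monensin at the supplier's recommended dose. A second well from each spleen receives only monensin. She then washes in cold PBS, stains for viability and surface markers, fixes, permeabilizes and applies the intracellular panel.

For each well, she calculates 100 × IFN-γ+ cells in the gate / all cells in the gate. Subtracting the monensin-only value gives the percentage responding to PMA and ionomycin.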